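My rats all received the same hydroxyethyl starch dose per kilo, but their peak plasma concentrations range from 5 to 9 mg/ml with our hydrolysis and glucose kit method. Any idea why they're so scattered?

My first suspect is the timing and delivery of the dose, particularly if you inject by hand. Plasma volume per kilo in similar, healthy rats shouldn't vary nearly twofold. I'd consider the causes in this order.

1. The samples may be catching different points on the curve. Rats have high amylase activity and clear the smaller starch molecules quickly, so a few minutes matter. Infuse by pump over a fixed period, such as ten minutes, and sample exactly five minutes after it stops.

2. Some rats may not have received the whole dose. Tail vein injections easily leak, and catheter dead space holds a fair share of a small dose. Use a cannula with confirmed blood return, weigh the syringe before and after, and flush with a fixed volume.

3. The sampling line may be altering the sample. Residual starch raises the result, while flush solution lowers it. Sample from a separate catheter, first withdrawing about three times its dead space.

4. You may be counting blood glucose as starch. It is normally around 1 to 1.5 mg/ml but can exceed 3 with stress or ketamine and xylazine. Unless you precipitate and wash the starch first, subtract the glucose in an unhydrolysed aliquot of every sample.

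5. Hydrolysis or neutralisation may vary between tubes. Use screw caps, check the final pH, and take standards made from the infused HES through the whole procedure.

The quickest check is to reassay the two highest and two lowest samples in triplicate in one run, with free glucose blanks and a spiked plasma control. If the gap closes or replicates differ by more than about 10%, work on the assay. If it holds, check your dosing and sampling records and compare haematocrits before and after infusion. Low HES with little haemodilution suggests a missed dose, whereas low HES with an unusually low haematocrit suggests flush contamination.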